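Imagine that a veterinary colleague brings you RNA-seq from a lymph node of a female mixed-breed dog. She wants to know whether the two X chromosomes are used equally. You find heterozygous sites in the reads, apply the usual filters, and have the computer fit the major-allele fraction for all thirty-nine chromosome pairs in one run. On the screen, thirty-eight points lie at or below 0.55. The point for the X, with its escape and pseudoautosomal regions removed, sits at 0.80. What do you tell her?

You tell her that about four out of five cells in that piece of tissue have the same X switched on. The straightforward answer is the right one.

Think about what the screen would have to look like for us to withhold it. We would find the two autosomes that best match the X in size, and at least one would stand at 0.60 or higher. If both were up there, we would suspect something affecting the whole sample, perhaps a mixture of animals. If only one were, we would worry about some other allelic effect that might reach the X as well. Either way we would set the sample aside, however small its error bar.

Now look at our thirty-eight points. They came from the same reads and the same calculation, and they all sit where balanced chromosomes belong. So we read 0.80 as the approximate share of the larger cell population, and subtract from one to get 0.20 for the smaller. Which population uses the mother's X is something these reads alone cannot tell us.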